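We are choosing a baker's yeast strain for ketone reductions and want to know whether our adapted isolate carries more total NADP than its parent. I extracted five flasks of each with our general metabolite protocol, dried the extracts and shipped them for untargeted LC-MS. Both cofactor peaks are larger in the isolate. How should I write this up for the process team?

Call the ranking provisional, because it could be backwards. NADP+ and NADPH can break down or interconvert during handling, and two strains need not suffer equal losses or ion suppression. I cannot say how common that is in yeast.

Compare the peaks with precursors and pentose phosphate metabolites for warning signs, then regrow about five flasks per strain regardless.

Filter rapidly and plunge the cells into cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Since lingering acid destroys NADPH, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL after about three minutes on ice. Centrifuge cold and quantify that day by targeted LC-MS, using separate fresh curves and ideally labeled standards.

Validate this in both strains. Spike each cofactor individually into the solvent, watch for conversion, and calculate (spiked − unspiked) / amount added. The recovery gap must be well below the strain difference. Also re-extract a pellet, since spikes cannot show release through the cell wall.

Rank the strains by combined moles per milligram of protein, with a confidence interval.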